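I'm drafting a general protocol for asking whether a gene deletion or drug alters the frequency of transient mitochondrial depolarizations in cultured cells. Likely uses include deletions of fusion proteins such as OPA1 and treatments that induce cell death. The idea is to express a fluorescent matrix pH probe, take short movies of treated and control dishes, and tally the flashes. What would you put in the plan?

Include a simultaneous recording of membrane potential, using a dye such as TMRM, because depolarizations can occur without visible flashes. OPA1-knockout mouse embryonic fibroblasts lose almost all detectable flashes while depolarizing about as often as ever. Since laboratories get differing results, have users test their own control and treated cells. They should pick out a few dozen abrupt, reversible potential drops per group before viewing the pH channel, then score the matching flashes. Require two numbers in every report: depolarizations per cell per minute and the proportion with a flash.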